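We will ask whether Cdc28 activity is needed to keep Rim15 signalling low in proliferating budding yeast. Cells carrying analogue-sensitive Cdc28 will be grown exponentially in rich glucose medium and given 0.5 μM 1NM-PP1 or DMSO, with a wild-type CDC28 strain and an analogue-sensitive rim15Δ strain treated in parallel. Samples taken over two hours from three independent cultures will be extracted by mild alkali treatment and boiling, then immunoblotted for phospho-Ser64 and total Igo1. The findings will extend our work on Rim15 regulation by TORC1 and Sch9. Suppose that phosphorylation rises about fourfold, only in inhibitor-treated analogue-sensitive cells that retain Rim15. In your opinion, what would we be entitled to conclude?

Your controls deal well with the possibility that 1NM-PP1 acts on another kinase, such as one in the TORC1–Sch9 pathway. An off-target effect large enough to give a fourfold rise should also appear in the wild-type CDC28 strain. The DMSO samples likewise account for the allele itself and for nutrient depletion over two hours. Total Igo1 separates phosphorylation from abundance, and the rim15Δ strain shows that the signal requires Rim15.

Harvesting deserves a thought, because Rim15 responds quickly when cells lose nutrients, and washing before alkali treatment could raise the signal. To explain your result, however, that response would have to be several times stronger specifically in Cdc28-inhibited cells. That is unlikely with prompt, identical handling, and any phosphate lost during mild alkali treatment should be a similar fraction in every sample.

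The more substantial question is how the effect arises. Two hours is roughly a cell cycle or more, and this dose tends to accumulate cells before mitosis, with elongated buds, rather than abolishing all Cdc28 activity. Some or all of the rise could follow from that arrest, or from slower Igo1 dephosphorylation. These are plausible routes by which Cdc28 could restrain the pathway's output, so they limit the mechanistic claim without overturning the requirement you are testing. A rise within minutes, before the cell-cycle distribution shifts, would favour a close connection.

You would be entitled to conclude that Cdc28 activity is needed, directly or indirectly, to keep Rim15-dependent Igo1 Ser64 phosphorylation low in cells proliferating in rich glucose medium. That answers your question as posed. It would not yet show that Cdc28 phosphorylates Rim15, that Rim15's intrinsic kinase activity rises, or that the effect is independent of TORC1 and Sch9. Following Sch9 phosphorylation in the same time course would be the natural link to your earlier work.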